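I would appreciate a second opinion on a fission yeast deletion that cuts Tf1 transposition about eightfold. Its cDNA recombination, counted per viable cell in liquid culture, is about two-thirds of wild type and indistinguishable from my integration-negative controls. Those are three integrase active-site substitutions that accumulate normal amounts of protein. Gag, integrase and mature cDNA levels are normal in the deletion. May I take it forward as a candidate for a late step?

Yes, take it forward. Matching an integration-negative control misleads when that control lacks integrase protein, as a frameshift does, because the protein itself raises recombination. Your controls retain normal amounts of inactive integrase, so they already show what to expect when integration alone fails.

Your comparison therefore stands as it is. The deletion's recombination divided by the control mean is about one, while transposition is sharply reduced. Report it as a late-step candidate, and move on to testing whether the host protein takes part in integration directly.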